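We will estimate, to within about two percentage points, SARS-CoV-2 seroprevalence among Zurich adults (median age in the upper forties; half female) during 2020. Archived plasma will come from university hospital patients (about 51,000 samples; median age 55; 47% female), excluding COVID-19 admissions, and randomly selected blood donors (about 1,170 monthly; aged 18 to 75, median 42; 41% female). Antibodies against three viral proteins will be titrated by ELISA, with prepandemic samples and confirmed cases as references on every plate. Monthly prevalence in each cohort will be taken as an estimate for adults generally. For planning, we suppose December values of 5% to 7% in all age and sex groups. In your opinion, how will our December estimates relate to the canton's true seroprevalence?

Your samples and references will have different histories, so I would start with handling. Heparin can bind spike, EDTA and citrate chelate metals, and liquid anticoagulant dilutes plasma slightly. At ELISA dilutions, however, these additives are weak, and a modest dilution barely shifts a titration. IgG also tolerates frozen storage and a few thaws well. At 6% prevalence, you would have to lose a third of the positives to be two points low, which is far beyond what these steps should do, even with some antibody waning since spring.

False positives have more leverage. Plasma from ill patients can stick to plastic or blocking proteins, and seasonal coronavirus antibodies can cross-react. But these would have to add two false positives per hundred samples beyond what your prepandemic references reveal. With full titrations and a call that combines three antigens, I would expect a residual well below one point.

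Then there is who gets sampled. Patients are older and donors younger and more often male, but with every age and sex group between 5% and 7%, even extreme reweighting could move the result by only two points, and your actual imbalances should move it by a few tenths. Excluding COVID-19 admissions removes a group amounting to roughly a few tenths of a percent of adults. Patients may shield and recently ill donors are deferred, but these effects would need to change prevalence by about a third within age groups. Something smaller is likelier, and comparing two such differently selected cohorts gives you a useful check.

I expect both December estimates to fall within about two percentage points of the canton's true adult seroprevalence, at around 6%. The donor estimate will have a 95% sampling margin of roughly 1.4 points, and the hospital estimate should be tighter. Report them as seroprevalence at the time of sampling, since infections from the preceding two or three weeks will not all have produced antibodies yet.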